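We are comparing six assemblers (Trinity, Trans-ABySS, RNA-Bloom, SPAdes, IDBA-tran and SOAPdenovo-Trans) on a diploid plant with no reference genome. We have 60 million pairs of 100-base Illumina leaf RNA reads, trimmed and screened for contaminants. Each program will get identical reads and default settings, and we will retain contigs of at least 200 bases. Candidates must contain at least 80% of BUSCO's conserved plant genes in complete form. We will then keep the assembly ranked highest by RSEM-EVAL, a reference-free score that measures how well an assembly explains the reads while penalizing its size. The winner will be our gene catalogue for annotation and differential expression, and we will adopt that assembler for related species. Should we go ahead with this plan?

Sixty million read pairs provide 12 billion bases, or about 200-fold average coverage of a 60-megabase expressed transcriptome. Coverage will be uneven, but depth seems adequate. Leaves will not express every conserved gene, yet 80% BUSCO completeness is plausible, and failure would be obvious. However, complete BUSCOs include duplicated ones, so an assembly containing five versions of every gene passes as easily as a clean one.

That leaves RSEM-EVAL to control redundancy, and I wonder whether its penalty is strong enough. Each assembled base costs roughly the natural logarithm of four, or 1.4 score units, with a comparatively small charge per contig. An extra 100 megabases therefore costs about 140 million units. Meanwhile, explaining a 200-base pair that would otherwise count as noise gains roughly 200 times 1.4, perhaps 250 units after allowing for placement and errors. Explaining just 1% more of this library means 600,000 pairs, worth about 150 million units. So one percentage point of additional reads can pay for more surplus sequence than the whole expressed transcriptome.

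Assemblers at default settings can easily differ by several points in read representation, and a diploid offers plenty of alleles and isoforms to retain as separate contigs. The score could thus favor a bloated assembly. Used as a gene catalogue, it would inflate gene numbers, divide reads among near-identical entries and weaken differential expression tests. Adopting that assembler would carry the same tendency into related species.

The selection rule needs amending before you proceed. I am fairly sure the size penalty is too weak at this depth, although studies disagree on whether the score really favors bloated assemblies, and I cannot predict which program will benefit. Collapse near-identical contigs in all six assemblies using the same settings, then choose among those still passing 80% by weighing BUSCO duplication and total size alongside the recalculated score. For the winner, group the remaining transcripts into genes by shared reads before annotation and counting, so that isoforms are not treated as separate genes.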